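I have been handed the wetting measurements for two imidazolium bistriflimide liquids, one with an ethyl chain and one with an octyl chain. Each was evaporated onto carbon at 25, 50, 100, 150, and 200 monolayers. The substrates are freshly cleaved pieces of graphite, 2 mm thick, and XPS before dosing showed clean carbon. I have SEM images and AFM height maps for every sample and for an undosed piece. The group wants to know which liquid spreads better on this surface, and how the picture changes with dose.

The usual approach is to confirm carbon by XPS and attribute every later droplet shape to it. Its flaw is that the spectrum describes the surface before the liquid arrived. An ionic liquid can displace or lift a thin evaporated carbon coating. With 20 nm on indium tin oxide, I would expect openings by about 200 monolayers, or 100 for a short-chain triflate. I would then have to look for exposed support after dosing and use only doses the coating survived.

Could that happen here? My substrates are 2 mm of graphite, carbon all the way through. There is no coating to detach and no second material to uncover. Even losing a flake would expose more graphite. The usual reading is right, and I can use all five doses.

First, I will convert dose to nominal thickness using the monolayer height h = [M/(N_A ρ)]^(1/3), where M is molar mass, N_A is Avogadro's constant, and ρ is density. At roughly 0.8 nm per layer, the series spans about 20 to 160 nm.

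Second, I will use the undosed piece to learn what the terraces and cleavage steps look like, since steps can pin a droplet's edge.

Third, I will classify each sample as droplets or continuous film, and measure covered area and droplet sizes in several SEM fields.

Fourth, for round droplets on terraces, I will take height H and base radius a from AFM and calculate the spherical-cap angle, θ = 2 arctan(H/a). Continuous films will be reported as such, without an angle.

Finally, I will compare the liquids at matching doses and follow each through the series. Droplets may rest on a thin wetting layer, so I will not equate them with weak attraction. Greater coverage and lower angles will identify the better spreader, and I will report the result as wetting of graphite.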